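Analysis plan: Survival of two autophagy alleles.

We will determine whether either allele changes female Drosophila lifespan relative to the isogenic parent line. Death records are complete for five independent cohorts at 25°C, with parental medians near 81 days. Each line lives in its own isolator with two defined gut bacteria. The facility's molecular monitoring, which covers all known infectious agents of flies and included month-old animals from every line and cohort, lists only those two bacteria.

We will compare the genotypes directly, using the existing records.

A comparison between separately maintained lines can mislead when they carry an unnoticed infection such as Nora virus. An affected control can make an ordinary mutant seem roughly 30–60% longer-lived, and neither a matched background nor replication exposes the error. That possibility calls for screening, embryo bleaching and retesting when infection status is unknown or positive. In this study, monitoring already covered viruses in every line and cohort, at an age when Nora is readily detected, and found none. The parental median is also within the healthy range of about 70–90 days. No cleaning or repeat experiment is needed.

We will calculate one median per genotype per cohort and analyze these fifteen values by ANOVA, with cohort as a block. Dunnett's correction will cover the two comparisons with the parent line. Individual flies will not count as independent replicates, because vial effects could then pass for genotype effects. We will report differences in days with confidence intervals, and follow any supported effect with genetic rescue.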